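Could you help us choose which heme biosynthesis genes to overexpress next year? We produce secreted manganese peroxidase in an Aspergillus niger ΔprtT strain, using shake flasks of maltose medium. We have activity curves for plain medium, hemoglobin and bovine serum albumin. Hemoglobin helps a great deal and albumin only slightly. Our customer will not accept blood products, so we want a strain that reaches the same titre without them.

Curves like yours can arise because hemoglobin supplies protein as well as heme, and proteins differ widely in how much they help. Albumin is a weak substitute, so its shortfall can masquerade as heme limitation. Heme-free soy protein or skim milk can match hemoglobin, even after prtT deletion.

Before ordering constructs, compare plain medium, fresh hemin, 5 g/L soy protein, 7.5 g/L skim milk and soy plus hemin. Autoclave the soy and milk as 50 g/L stocks for 15 minutes. Add filter-sterilized hemoglobin benchmarks at matching protein doses, include 5 g/L casamino acids everywhere, and assay daily for four days.

From same-day, blank-corrected activities, calculate (supplemented − unsupplemented)/(hemoglobin − unsupplemented). If soy or milk scores near or above one, added heme is unnecessary, and a medium change may satisfy your customer. Keep supplementing, and direct any engineering toward proteolysis and secretion.

Fund the heme genes only if hemin helps, alone or with protein. Laboratories disagree about hemin, so let these flasks settle the matter for your strain.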